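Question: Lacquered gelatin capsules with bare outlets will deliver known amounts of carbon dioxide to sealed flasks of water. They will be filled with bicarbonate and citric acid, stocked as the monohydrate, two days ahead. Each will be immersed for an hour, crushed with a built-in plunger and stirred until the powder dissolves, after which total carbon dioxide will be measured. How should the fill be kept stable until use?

Model answer: Gas builds here behind a wetted closure, and stabilizing the fill may slow it. Because such closures probably weaken as they soak, slower capsules tend to open at lower pressure. Drying citric acid removes water that assists the reaction, and reduces burst pressure in capsules like these by more than half.

That may well happen here, but it matters only if the result depends on the force or moment of opening. Every capsule is crushed and its contents fully dissolved inside a closed flask, so the total depends only on the reactants present.

Ordinary drying is therefore appropriate. Dry the acid, weigh both powders accurately, allowing for the acid's lost water, and fill and seal in dry air. Keep the capsules in sealed foil until they go into the flasks.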